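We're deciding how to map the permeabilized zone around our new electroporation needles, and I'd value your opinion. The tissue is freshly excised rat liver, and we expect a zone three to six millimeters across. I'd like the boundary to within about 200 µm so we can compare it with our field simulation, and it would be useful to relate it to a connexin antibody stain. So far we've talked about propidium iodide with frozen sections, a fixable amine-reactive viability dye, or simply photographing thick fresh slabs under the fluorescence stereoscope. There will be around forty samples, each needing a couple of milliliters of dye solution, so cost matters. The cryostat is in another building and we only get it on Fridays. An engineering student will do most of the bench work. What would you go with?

I'd use propidium iodide (PI) and photograph fresh slabs, then freeze the facing slab for connexin. It is cheap, easy to learn and independent of cryostat day, and 200 µm is realistic on a flat cut face.

1. Keep the time from excision to pulsing short and constant, ideally under 30 minutes, because dying cells also admit PI.
2. Get dye into the tissue before pulsing, starting at 30 µg/ml. Perfuse it through a lobe vessel, since soaking won't reach several millimeters deep. Forty 2 ml samples need only 2.4 mg.
3. Pulse, wait 10 to 15 minutes, then flush with dye-free buffer so cells damaged by slicing don't stain.
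4. Ink the needle entries and cut 2 mm slabs perpendicular to the tracks in a slicing matrix.
5. Photograph the face at mid-electrode depth under a coverslip, with a scale and fixed exposure. Define the boundary at half-maximal intensity above background, and align the simulation using the needle holes.
6. Freeze the facing slab in OCT and store it sealed at −80 °C. On Friday, cut 10 µm sections and image PI dry before fixing and staining, since it redistributes during washes.

Pilot three or four samples plus an unpulsed needle control, comparing slab and section boundaries. If they disagree by more than 200 µm, use the dry sections for measurement, as they avoid blur from deeper tissue. Dye present during pulsing marks both reversible and irreversible permeabilization, so compare against the reversible field threshold.

The fixable dye is better if you need uptake and connexin in exactly the same cells, because it binds covalently and survives staining. It costs considerably more at these volumes, so I'd reserve it for a few samples.

For hepatocytes, stain connexin 32, with a far-red secondary to avoid PI and most liver autofluorescence. Have the student build a jig that holds the needles square to the cutting plane, because tilted cuts distort the zone.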